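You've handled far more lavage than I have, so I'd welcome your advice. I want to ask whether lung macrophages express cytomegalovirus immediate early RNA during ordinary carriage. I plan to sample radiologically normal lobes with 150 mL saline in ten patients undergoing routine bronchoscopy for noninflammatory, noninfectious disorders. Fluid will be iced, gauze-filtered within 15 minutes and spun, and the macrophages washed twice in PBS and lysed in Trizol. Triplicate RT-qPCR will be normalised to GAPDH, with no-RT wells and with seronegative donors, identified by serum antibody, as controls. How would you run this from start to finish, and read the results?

Inflammation can promote reactivation, so I first wonder whether patients can represent ordinary carriers. But you're excluding inflammatory and infectious disease and sampling normal lobes. Hidden inflammation would have to be substantial and common to explain expression across donors, and minor inflammation is part of ordinary carriage anyway. I'm comfortable with that group.

I'd establish serology early so the ten include both carriers and controls. Instil three 50 mL aliquots, ice and filter as planned, and spin at about 400 g for ten minutes at 4°C. Wash twice, confirm macrophage predominance on a cytospin, and lyse equal cell numbers. Treat the RNA with DNase, then run triplicates with exon-spanning immediate early primers, GAPDH, a positive standard, and no-RT and no-template wells. Expect weak signals, since few cells carry virus, and report each donor separately. A negative with good GAPDH means expression is below detection.

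Reproducible signal in seropositive donors, with clean seronegative and no-RT controls, would indicate that lung macrophages express immediate early RNA during ordinary carriage.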